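A bat ecologist would naturally assume that an animal about to fly is warm, and score torpor as a drop below that skin temperature. At cool sites, though, skin can remain cold even at departure, so the benchmark sinks and torpor goes uncounted. The general point is that the condition under study can shift the standard used to measure it.

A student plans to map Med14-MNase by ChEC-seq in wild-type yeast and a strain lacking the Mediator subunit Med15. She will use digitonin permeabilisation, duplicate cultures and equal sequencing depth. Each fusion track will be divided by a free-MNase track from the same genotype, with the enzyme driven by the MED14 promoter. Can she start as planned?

Her standard, too, is taken under the condition being tested.

| Role | Bats | Yeast |
|---|---|---|
| Wanted | Time in torpor | Mediator binding |
| Standard | Skin before flight | Free-MNase cleavage |
| What shifts it | Prolonged cold spells | Altered expression or chromatin |
| Possible error | A lower standard hides torpor | A higher standard mimics lost binding |

The cases share a logic only, so the replacement standard has to come from yeast biology. Transcription end sites are poor in nucleosomes, should lack Mediator, and are digested in the same tube as upstream regions.

**What to learn:** A mutation can change free MNase's own expression and cutting, creating false binding differences at equal depth. She should add a western blot of both constructs in both genotypes, plus an overlay of the scaled controls. If either reveals a difference, she should divide each gene's upstream 500 bp by the 500 bp centred on its end site in the same library, and compare log2 values across gene sets. Free MNase gets its own score, as a negative control that the wild-type fusion should clearly exceed.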